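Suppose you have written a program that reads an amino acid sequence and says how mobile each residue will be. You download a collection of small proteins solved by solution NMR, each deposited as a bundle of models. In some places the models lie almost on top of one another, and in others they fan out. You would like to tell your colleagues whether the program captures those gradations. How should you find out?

Make your program compete against a rule that says coil is more flexible than strand, and strand more than helix. Loops tend to fan out even in well-ordered domains, so anything that spots them will correlate with the spread. Controlling for disorder or distance from the termini leaves that free credit intact. Even established disorder and B-factor predictors can fail this contest.

Begin with your reference. Superpose the models in sliding ten-residue windows, and average each residue's RMSD over the windows that contain it. That removes rigid-body motion.

Next, run PSIPRED and write 1 for helix, 2 for strand and 3 for coil. Use predicted states, because your program never saw the structure either. If you want to try all six orderings, do so on training proteins.

Now score each protein separately by Spearman correlation. The rule produces many ties, so give tied values their average rank and take the Pearson correlation of the ranks. Score a disorder predictor as well, and DynaMine, expressed as 1−S².

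Here is the step that decides matters. For every protein, take d = ρ(program) − ρ(rule). Report the median correlations, the median d and a Wilcoxon signed-rank test, since a higher median can easily arise by chance. Any partial correlations must also control for secondary structure.

How high can you hope to get? Give CABSflex one experimental model per protein and score it identically. Expect only about 0.7, even with the structure known. Report your fractions reaching 0.6, which is very good, and 0.7, which is excellent.

Finally, inspect strongly negative proteins for disulfides or cofactors, and compare methods protein by protein. If they succeed on different proteins, try a cross-validated combination.

Those landmarks rest on limited evidence from chains of roughly 50–150 residues, so recheck them for longer or mostly disordered ones. And remember that sparse restraints also widen bundles. Winning shows better ranking of local variability, while amplitudes and timescales need data such as relaxation measurements.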